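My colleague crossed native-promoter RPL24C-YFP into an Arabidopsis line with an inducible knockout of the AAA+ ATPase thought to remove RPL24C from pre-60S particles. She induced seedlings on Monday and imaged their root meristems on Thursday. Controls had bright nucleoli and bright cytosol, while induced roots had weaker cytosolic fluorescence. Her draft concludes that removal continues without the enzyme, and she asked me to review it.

The conclusion does not follow, because dimming is also what blocked release looks like in these roots. She expected the rise familiar from yeast and human cells, but Arabidopsis RPL24C-YFP is abundant in the cytosol from the outset. Its fluorescence includes free and particle-bound molecules, and that total can drop while the bound pool grows.

I recommended repeating the experiment with YFP-NOG1-1. This factor normally resides in the nucleolus, and its release should require prior RPL24C removal, although that order is inferred from yeast. She should first check that uninduced roots have a nearly dark cytosol and that leptomycin B at 10 µg/mL holds the reporter in the nucleus. She should then image induced and control meristems at about three days with matching settings. The score is the increase in mean cytosolic intensity after background subtraction, judged against variation among control roots.

Other maturation defects could also strand this reporter. Before rewriting, she should isolate cytosolic 60S fractions on sucrose gradients from callus induced for six days. If release is blocked, mass spectrometry normalized to total signal should show more RPL24C, NOG1-1 and BUD20 than in controls.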